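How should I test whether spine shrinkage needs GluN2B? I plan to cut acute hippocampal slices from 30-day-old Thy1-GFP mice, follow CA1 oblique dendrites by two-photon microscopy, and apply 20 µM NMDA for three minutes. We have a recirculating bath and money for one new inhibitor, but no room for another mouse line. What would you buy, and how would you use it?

Best answer: Whatever you buy, you will be using an inhibited protein to learn what would happen without that protein. An inhibitor takes away particular activities, and whatever survives can make the outcome quite unlike removal. The enzyme DTX2 shows how far apart the two can be: point mutations in its recognition domains impair it, possibly through misfolding or obstruction, yet it works with those domains cut out.

There the leftover part exaggerates a requirement, whereas in your slices it would conceal one. The customary inhibitor, Ro 25-6981, binds the amino-terminal domain and reduces ion flow while agonist still binds. Shrinkage happens to need agonist binding and the GluN2B cytoplasmic tail, but no ion flow. You could halve the receptor current, see normal shrinkage and wrongly dismiss GluN2B.

So buy conantokin-G, which competes at the GluN2B glutamate site. Preincubate slices in 2 µM peptide or vehicle for 40 minutes, and keep it present throughout. Record a 30-minute baseline, apply NMDA, and compare spine volumes 50–60 minutes later, starting with eight or nine mice per group. Expect controls to lose roughly 15% of their volume, and the peptide to prevent most of that loss.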